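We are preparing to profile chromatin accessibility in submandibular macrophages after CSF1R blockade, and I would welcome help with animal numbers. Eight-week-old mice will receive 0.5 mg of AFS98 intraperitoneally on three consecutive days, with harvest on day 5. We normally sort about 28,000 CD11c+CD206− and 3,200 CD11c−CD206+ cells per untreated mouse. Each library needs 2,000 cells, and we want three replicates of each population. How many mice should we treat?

Budget provisionally for nineteen mice per replicate, but run a pilot before ordering, because you might need far fewer.

A single depletion factor is unsafe even though both subsets need CSF1R to develop. Brief blockade markedly depletes CD11c+ cells, whereas CD206+ results differ between labs. These cells can be relatively spared at 0.75–1.4 mg total intravenously or markedly reduced at 3 mg intraperitoneally. Dose, route, sex, timing and gating are all untested explanations, so you must check your own schedule.

1. Confirm that your baselines come from age-matched mice. Use sorted yields, since imaging may show CD206+ cells that digestion does not release.

2. Assume heavy loss of both subsets. Retentions of 0.05–0.2 are only placeholders, and the cautious end gives you 1,400 CD11c+ and 160 CD206+ cells per mouse.

3. Calculate required cells × safety factor ÷ treated yield for each, round up, and take the larger result. With a factor of 1.5, you need three mice for CD11c+ cells and nineteen for CD206+ cells, making 57 for three replicates.

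4. Give a few mice your exact regimen and a few isotype. For each subset, divide treated by control absolute counts per gland, then redo the calculation. Avoid percentages, which rise for a spared subset without any expansion. This step matters most. If CD206+ retention were 0.7 and CD11c+ retention stayed at 0.05, the CD11c+ cells would be limiting and nine treated mice would cover all three replicates.

5. Stain pilot sections for F4/80 with CD206. Cells that remain in tissue but are missing from the sort point to poor extraction.

Describe the depletion as selective only if counts and imaging agree, and recheck if you change the age, tissue or dosing duration. Profile isotype controls for both populations too, because cells that survive in normal numbers may still be altered.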